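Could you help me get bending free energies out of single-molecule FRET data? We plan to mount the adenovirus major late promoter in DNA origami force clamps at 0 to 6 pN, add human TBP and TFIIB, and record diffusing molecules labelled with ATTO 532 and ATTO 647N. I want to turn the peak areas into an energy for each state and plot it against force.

Settle which populations count first. Protein and origami together give extra density at efficiency 0.4–0.5 that free duplexes lack. Its origin is unresolved, so assigning it an energy could invent a bending step.

Measure your labelled promoter as a free duplex, with and without both proteins. If the middle density is missing there and steady across your protein-containing clamps, a workable fit uses three Gaussians: unbent, bent and a fixed-area nuisance term. Report that term separately, and calculate ΔG = −RT ln(bent area/unbent area) at each force.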